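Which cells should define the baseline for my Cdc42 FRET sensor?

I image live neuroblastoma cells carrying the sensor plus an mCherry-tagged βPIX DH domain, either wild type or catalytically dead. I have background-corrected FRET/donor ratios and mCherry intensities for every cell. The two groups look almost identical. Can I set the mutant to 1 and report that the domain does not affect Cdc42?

You need cells with the sensor and mCherry alone, because both of your groups could be activated. Non-muscle myosin II holds Dbl-family GEFs inactive by their DH domains. An excess of that domain, dead or not, can compete for myosin and apparently let endogenous GEFs loose. A sensor sees the resulting Cdc42-GTP just as a pull-down would.

Divide each cell's FRET/donor ratio by the mean for mCherry-only cells from the same session. Compare cells with similar sensor and mCherry levels, under the same growth factor conditions. If both fragments sit similarly above 1, suspect a noncatalytic effect. If both sit at 1 and a positive control moves the sensor, you can report no detectable change.

Not every lab sees this effect, so verify any rise biochemically. Precipitate endogenous βPIX with an antibody that misses the DH domain, and check whether myosin IIB per unit of βPIX falls. Blebbistatin (50 µM, 30–60 minutes) offers an independent way to release GEFs, but read that experiment by pull-down, since the drug fluoresces and is phototoxic under blue light.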